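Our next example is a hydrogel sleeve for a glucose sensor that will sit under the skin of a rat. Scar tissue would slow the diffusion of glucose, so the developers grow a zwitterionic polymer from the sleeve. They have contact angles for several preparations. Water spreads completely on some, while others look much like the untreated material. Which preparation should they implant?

Most people would pick the best-wetting sleeve, but complete wetting can signal a brush grown micrometres thick. Such layers can cause more fibrosis than no coating, probably because they are rough. Instead, add sacrificial initiator at one tenth of the monomer concentration, limiting chains to about ten units. Expect the contact angle to barely move. Confirm grafting chemically, and choose sleeves that profilometry shows are no rougher than bare ones. The evidence comes from one site in mice, so check capsules against uncoated sleeves in your rats.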